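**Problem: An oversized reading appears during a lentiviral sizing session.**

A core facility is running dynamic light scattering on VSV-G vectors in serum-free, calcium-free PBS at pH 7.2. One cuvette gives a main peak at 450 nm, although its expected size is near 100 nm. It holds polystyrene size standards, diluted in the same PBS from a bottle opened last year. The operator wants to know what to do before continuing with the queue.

Treat this as an ordinary failed standard. Purified VSV-G vector can form 400-500 nm clusters when serum protein is scarce, and adding serum helps identify them. This cuvette contains polystyrene and no virus, so that explanation cannot apply. Suspect dust, aged beads or salt-induced clumping. Prepare an in-date standard in the manufacturer's recommended diluent, filtered beforehand, and use a clean cuvette. Check the temperature and viscosity settings, then measure again. Resume the queue once the result is within the certified tolerance, and have the instrument checked if it still fails.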